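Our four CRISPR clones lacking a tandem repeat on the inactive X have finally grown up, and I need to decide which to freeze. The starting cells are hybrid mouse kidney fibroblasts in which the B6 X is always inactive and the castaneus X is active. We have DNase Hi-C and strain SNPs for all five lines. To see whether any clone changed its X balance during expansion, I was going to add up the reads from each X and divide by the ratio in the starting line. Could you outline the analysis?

Change one thing before you discard any clones: count only pairs that link different chromosomes. Cis pairs can overstate the inactive X (Xi) by enough to mimic a gain in something like a fifth of cells. A structural edit can enlarge that bias, so dividing by your starting line may still leave a false gain.

1. Select deduplicated interchromosomal pairs with MAPQ of at least 30 at each end, and remove X-to-X homolog pairs.
2. Genotype every end from its own SNPs.
3. Tabulate B6 and castaneus ends per chromosome, and drop clearly imbalanced autosomes from the baseline.
4. Within each library, calculate (B6 X / castaneus X) / (summed B6 autosomes / summed castaneus autosomes).
5. Compare this with the spread of similarly normalized autosomes. About 1 means balance, 2 an extra Xi, 0.5 an extra active X and 0 a lost Xi.

Rerun with all pairs as a diagnostic. An excess seen only there suggests a contact artifact. Detection of rare abnormal cells is untested, and 2:2 looks like 1:1, so karyotype the clones you bank.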